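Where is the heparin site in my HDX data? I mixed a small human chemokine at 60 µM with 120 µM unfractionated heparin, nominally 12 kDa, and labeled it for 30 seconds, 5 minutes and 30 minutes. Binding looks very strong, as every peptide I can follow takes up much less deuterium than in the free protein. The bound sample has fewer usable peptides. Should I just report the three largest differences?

Data like these can arise when long heparin chains each bind several proteins through indiscriminate electrostatic contacts, perhaps forming aggregates. Exchange slows far from the true site and peptides are lost, sometimes at only 1:1. Your largest differences may therefore be indirect, and the real site may be among the missing peptides.

Repeat with the chemokine in excess. For five proteins per chain, use 60 × 12 / (1000 × 5) = 0.144 mg/mL heparin. Include two proteins per chain, at 0.36 mg/mL, and a control without heparin. Establish that binding occurs in your labeling buffer, and keep the 30-second point or an earlier one, because a local effect may be gone within minutes.

You want the least heparin that gives repeatable, localized protection with coverage intact. Reduce it further if the blanket persists, or edge upward if uptake matches the control. Report regions that emerge first and intensify with dose as candidates, then check their charge and mutate them. Not every lab sees this behavior, so use the series to check the explanation.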